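Disabling something rarely equals removing it, and the surviving fraction can dominate a result.

Periodate is used to destroy a glycoprotein's sugars, but certain sugars withstand it. A sugar-binding receptor may bind the treated protein even better, possibly by reaching newly uncovered ones, and so appear not to need sugar.

Similarly, mutating the pore of ORAI channels seems to eliminate calcium entry, yet cellular calcium oscillations continue, probably on influx too slight to measure. Only a complete block stops them. Both treatments are mistaken for zero.

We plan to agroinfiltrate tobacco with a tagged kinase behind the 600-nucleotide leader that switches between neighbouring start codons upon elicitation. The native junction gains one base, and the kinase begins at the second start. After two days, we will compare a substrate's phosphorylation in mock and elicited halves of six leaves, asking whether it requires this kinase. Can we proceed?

The mock halves likewise count as zero on the strength of one small change. The frameshift stands where oxidation and pore mutation stood, and what escapes is probably ribosomes scanning onward. Resting kinase could phosphorylate the substrate, making the modification look kinase-independent. Rebuild first, and add elicited empty-vector tissue to the comparison, since elicitation also activates the plant's own kinases.

1. Retain the full leader and frameshift.
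2. Give the first start a strong, adenine-rich Kozak context.
3. Also add about 15 nucleotides between the starts. Each change alone leaks, and induction survives both.
4. Immunoblot mock tissue beside an empty-vector control, since even this design can leave some resting protein after agroinfiltration.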